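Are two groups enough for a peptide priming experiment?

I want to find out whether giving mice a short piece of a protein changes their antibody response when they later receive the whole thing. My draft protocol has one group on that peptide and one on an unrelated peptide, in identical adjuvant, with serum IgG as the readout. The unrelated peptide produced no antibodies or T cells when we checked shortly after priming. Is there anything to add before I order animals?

Best answer: Add a group primed with adjuvant alone, run concurrently and given the same protein immunizations. An unrelated peptide can reduce the eventual titer roughly threefold, even when it resembles nothing in the antigen or host and looks silent after priming. With your two groups, that loss would pass for a gain from the test peptide.

Compare log10 titers by ANOVA with Tukey intervals, and express differences as 10^difference. Priming has helped only if the test group beats both others. If it sits level with adjuvant alone and the unrelated group falls below, your control suppressed the response. Wide intervals leave you undecided, so order more than 16s²/d² mice per group, with s the standard deviation of log titers and d the log difference you care about.

Recheck responses to the unrelated peptide at the very end, because they can emerge during protein immunization. Little is known about how common this suppression is. Seeing your control match adjuvant alone through the entire schedule is how you gain confidence in it.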